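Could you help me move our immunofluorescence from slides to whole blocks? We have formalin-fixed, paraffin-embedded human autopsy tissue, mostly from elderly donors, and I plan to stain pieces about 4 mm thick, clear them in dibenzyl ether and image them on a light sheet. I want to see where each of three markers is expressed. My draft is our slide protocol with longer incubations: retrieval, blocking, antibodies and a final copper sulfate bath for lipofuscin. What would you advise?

A quick run of that draft could have you calling a marker scarce when it is abundant. In thick archival human tissue headed for solvent clearing, a copper bath after the antibodies suppresses their signal. Given first, it largely removes the background and leaves the staining intact.

Rearrange the work like this. Dewax, preclear overnight in 2:1 dichloromethane:tetrahydrofuran (THF), and rehydrate. Bleach in 28% hydrogen peroxide with 4% THF for 20 hours at 4°C in darkness, then give two one-hour PBS washes. Now do the copper step: 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in the dark at room temperature, shaking at 50 rpm. Wash in PBS for an hour twice, then overnight. Retrieval, permeabilization, blocking, staining and clearing follow.

Labs don't all get the same outcome, so begin with three matched offcuts, treated before staining, after staining or not at all. Compare their surfaces and centers at fixed settings. The pretreated one should show your markers most clearly, and if so, process the collection that way.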